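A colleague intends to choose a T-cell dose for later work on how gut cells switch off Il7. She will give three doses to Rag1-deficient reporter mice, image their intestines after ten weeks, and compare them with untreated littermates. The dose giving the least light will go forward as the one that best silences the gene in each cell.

Ranking by brightness is routine, but it confuses total output with output per cell. Transfer thins the colon wall and reduces light, while Il7/β-actin actually edges upward. The dimmest group may simply have the least producing epithelium, and the mRNA rise is itself unexplained. Since outcomes vary across labs, she should check light and qPCR in the same mice at week ten, listing each separately beside wall thickness. Neither alone shows silencing. She should measure sorted producers before selecting a dose on that basis.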